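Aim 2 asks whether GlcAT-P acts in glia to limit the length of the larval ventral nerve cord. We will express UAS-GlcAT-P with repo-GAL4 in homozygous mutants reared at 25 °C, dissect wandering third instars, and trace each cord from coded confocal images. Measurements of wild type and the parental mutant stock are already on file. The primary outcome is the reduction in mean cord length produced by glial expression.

Use mutants carrying one copy of repo-GAL4 (D) as the baseline, matching the rescue group (R) for driver chromosome and imaging reporter. We will report the difference in means, D − R, with its 95% confidence interval, and the fraction rescued, (D − R)/(D − W), where W is wild type. The parental stock is unsuitable because this driver disrupts repo and can itself extend mutant cords, so considerable rescue could look like no change. Because support for that enhancement is limited, we will also compare D with parental mutants reared alongside.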